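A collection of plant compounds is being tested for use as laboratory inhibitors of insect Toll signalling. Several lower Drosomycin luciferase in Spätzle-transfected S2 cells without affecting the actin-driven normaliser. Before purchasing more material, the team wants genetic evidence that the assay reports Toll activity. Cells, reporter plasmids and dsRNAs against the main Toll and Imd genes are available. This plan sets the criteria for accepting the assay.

Acceptance will rest on upstream knockdowns. MyD88 dsRNA must largely abolish induction, and Imd or Kenny dsRNA must largely preserve it. We will not require the signal to survive Relish knockdown. Although Relish is conventionally assigned to Imd, this Spätzle response needs it together with Dorsal, so that criterion could reject a working Toll assay.

1. Because laboratories have obtained mixed results, we will first calibrate our stock with dsRNAs against MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 and Kenny. Only MyD88, Dorsal and Relish knockdowns are expected to remove most induction.
2. We will introduce dsRNAs and plasmids together, include induced and uninduced GFP dsRNA wells, and read after about 48 hours.
3. Percent activity will be 100 × R(knockdown) / R(induced GFP), where R is reporter divided by normaliser. Uninduced wells will define complete loss.
4. The Imd-side dsRNAs must suppress an Attacin A reporter stimulated for four hours with heat-killed E. coli. If the upstream ones also reduce the Spätzle response, we will investigate unintended Imd stimulation before ranking compounds.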